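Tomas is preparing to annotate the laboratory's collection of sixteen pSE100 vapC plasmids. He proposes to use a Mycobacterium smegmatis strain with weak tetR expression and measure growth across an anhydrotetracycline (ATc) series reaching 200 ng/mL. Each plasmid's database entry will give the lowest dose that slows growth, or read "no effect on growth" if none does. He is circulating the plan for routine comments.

The dose series suits the plasmids that respond, but the "no effect" entries need a second assay. Rv3320c escapes detection by ATc induction in this host, despite reducing transformation by three logs or more when TetR is missing altogether. Weaker tetR expression with 200 ng/mL ATc appears to miss it as well, so Tomas should not count on those adjustments.

I recommend transforming the whole collection into M. smegmatis that has no repressor, including an equal quantity of empty pSE100 in the session. He should calculate each plasmid's colonies per microgram relative to that control. A loss of at least three logs is expected for an inhibitor, whereas a one-log loss can occur with other inserts. To exclude faulty DNA, he should confirm that the same preparations transform TetR-carrying cells well on ATc-free plates.

The database should say "inhibitory" whenever either test detects an effect, followed by the test responsible. Where neither does, he should replace "no effect on growth" with "negative at the expression achieved."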